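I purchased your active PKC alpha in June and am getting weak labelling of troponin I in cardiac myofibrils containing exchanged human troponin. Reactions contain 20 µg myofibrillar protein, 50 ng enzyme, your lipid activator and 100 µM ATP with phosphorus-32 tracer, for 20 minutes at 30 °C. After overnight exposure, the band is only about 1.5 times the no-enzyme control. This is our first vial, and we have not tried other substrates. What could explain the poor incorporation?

The likeliest cause is too little effective kinase activity for this substrate. Myofibrillar TnI is a relatively slow substrate for PKC alpha, and myofibrillar ATPase can exhaust 100 µM ATP within minutes, especially with calcium present. Try 1 mM ATP, 10 mM MgCl2 and 200 to 500 ng enzyme, sampling at 15, 30 and 60 minutes. Increase the tracer to preserve specific activity.

Incomplete activation comes next. PKC alpha needs calcium, which EGTA carried over with myofibrils can remove. Wash them into kinase buffer without EGTA or Triton, provide about 100 µM free calcium, and sonicate the lipid on ice just before use. Add 100 nM calyculin A against residual phosphatases.

The vial itself is also untested. Run it against histone H1 or the datasheet substrate, your purified troponin, and myofibrils, each with a no-enzyme control. If only myofibrils fail, suspect ATP depletion, phosphatases or site access. If purified troponin also fails, check for substitutions at Ser42, Ser44 or Thr143. If the reference substrate fails under datasheet conditions, send us that result, the lot number and storage history so we can look into replacement.

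Should myofibril labelling remain weak, and you exchanged fresh material overnight with ATP, retained kinases may already have filled some TnI sites. Check by Phos-tag and, if so, apply lambda phosphatase after exchange, washing it out just before labelling. Alternatively, phosphorylate the troponin first and then exchange it in. Keep the enzyme in single-use aliquots at -80 °C.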